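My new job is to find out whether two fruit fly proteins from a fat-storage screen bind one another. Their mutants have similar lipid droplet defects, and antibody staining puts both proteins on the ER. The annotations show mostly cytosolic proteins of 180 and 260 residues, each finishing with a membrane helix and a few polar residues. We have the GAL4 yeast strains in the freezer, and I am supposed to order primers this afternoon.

I need two reverse primers per gene. One will include the native stop, and the other will introduce a stop just before the helix. The complete proteins are my main test, because tail-anchored ER proteins can interact selectively in this assay despite its nuclear readout. Ordering only the soluble versions could throw away the region that makes binding possible.

I will put GAL4 domains on the N-termini and make both lengths as bait and prey. That gives eight constructs and eight pairings to score without histidine and without adenine. Besides empty vectors, I want an unrelated fly ER protein with a tail anchor, since a soluble control says nothing about helices clinging together.

Should only the complete pair grow, with clean controls and deletions visible on a blot, I can say that the signal depends on the anchor region. I cannot claim direct helix contact. The precedent is mostly from plants and is slim, so blank plates would send me to split-ubiquitin. Growth would send me to co-localization and reciprocal co-immunoprecipitation in fly cells.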